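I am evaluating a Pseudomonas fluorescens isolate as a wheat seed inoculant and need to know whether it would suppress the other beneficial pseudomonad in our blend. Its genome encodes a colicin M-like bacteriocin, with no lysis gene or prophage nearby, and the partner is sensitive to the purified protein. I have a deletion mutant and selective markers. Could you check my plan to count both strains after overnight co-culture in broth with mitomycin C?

Mitomycin C may raise transcription while the protein stays inside the cells, making your strains look compatible. Drying releases the related syringacin M, so try it, although it is unproven for your isolate.

Grow 1:1 mixtures of the partner with producer or mutant on filter discs on King's B for 16 hours. Dry the discs for four hours at about 33% humidity, then regrow them, unrinsed, on fresh plates until hour 48. Calculate log10(partner CFU with mutant / partner CFU with producer). A positive value, with undried controls near zero, indicates suppression that requires drying.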